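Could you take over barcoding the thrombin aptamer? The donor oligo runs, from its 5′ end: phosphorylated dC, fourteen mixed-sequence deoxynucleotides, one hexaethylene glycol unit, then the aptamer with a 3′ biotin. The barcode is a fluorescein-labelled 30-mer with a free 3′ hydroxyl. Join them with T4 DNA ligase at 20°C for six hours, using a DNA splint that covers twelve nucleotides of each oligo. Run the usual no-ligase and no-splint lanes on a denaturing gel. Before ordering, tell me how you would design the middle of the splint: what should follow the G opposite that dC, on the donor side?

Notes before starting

The question is whether the splint needs anything special to accommodate the hexaethylene glycol, so I'll count along the donor. The phosphorylated dC is position 1, the mixed sequence occupies 2 to 15, and the spacer comes after that. Twelve nucleotides of coverage ends at position 12, leaving three ordinary nucleotides before the linker. The splint never reaches it, so there is nothing to bridge, and an extra base or spacer beside the G would only put a bulge next to the nick.

Could the ligase still feel the linker? T4 ligase grips roughly a turn of duplex around the junction and is fussiest about the nearest few pairs. I have twelve normal pairs on each side, with the glycol about five nanometres away and the biotin further still. A 5′ phosphorylated dC is a perfectly usable donor end.

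Twelve-base arms of mixed composition should melt somewhere around 35 to 45°C at micromolar concentrations in magnesium-containing buffer. That is comfortably above 20°C, and six hours is generous for sealing a nick. The aptamer may fold into its G-quadruplex, but it does so using its own guanines, beyond a flexible tether, so I see little reason for it to compete for the splinted stretch. Folding shouldn't confuse the readout either, since the fluorescent 30-mer will at least roughly double in length, an obvious shift against the two planned control lanes.

So the G should be followed, on the donor side, directly by the complement of donor position 2, continuing through position 12. Because the strands are antiparallel, those bases sit 5′ of the G on the order form. Written 5′ to 3′, the splint is the reverse complement of donor positions 2 to 12, then G, then the reverse complement of the barcode's last twelve nucleotides. I'm confident in that plain, fully paired 24-mer, and I'll order it and run the ligation as specified.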